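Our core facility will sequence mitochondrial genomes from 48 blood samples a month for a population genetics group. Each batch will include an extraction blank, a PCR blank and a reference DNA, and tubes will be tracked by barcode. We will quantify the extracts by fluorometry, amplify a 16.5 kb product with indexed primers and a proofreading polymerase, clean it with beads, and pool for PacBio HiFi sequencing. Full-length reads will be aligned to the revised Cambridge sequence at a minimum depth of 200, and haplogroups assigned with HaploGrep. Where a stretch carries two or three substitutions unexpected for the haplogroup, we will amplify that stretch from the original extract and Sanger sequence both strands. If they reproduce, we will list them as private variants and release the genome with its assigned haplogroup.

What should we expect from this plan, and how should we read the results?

This should yield reliable consensus genomes, with private variants turning up regularly. Forty-eight samples at 200-fold depth require fewer than 10,000 full-length reads, so even quite uneven pooling should leave ample coverage. Intact template is more likely to run short, because fluorometry mostly measures nuclear DNA and says little about breakage. A degraded extract would usually announce itself through weak or failed amplification, though.

The obvious worry about a cluster of unexpected substitutions is a nuclear copy of mitochondrial sequence. Most such copies are too short to support a 16.5 kb product, and genuine mitochondrial genomes greatly outnumber them in blood. A short Sanger amplicon is less selective, but it would be confirming something already seen in full-length molecules. Both methods favouring the same nuclear sequence seems very unlikely.

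An artificial mosaic is also hard to sustain here. Each genome comes from one amplicon, so there are no separately amplified fragments to mix up between people. Template switching as reagents run down would need a second person's DNA in the tube, and should leave mixed haplotypes among the reads. An early polymerase error could become prominent if very few templates were present, but would not recur in a fresh amplification of the extract. The blanks, reference DNA and barcodes reasonably cover contamination and handling errors.

Two or three reproducible substitutions are therefore most plausibly real. The haplogroup tree is incomplete, and some sites mutate repeatedly, so a cluster may mark an unsampled branch without undermining the assignment or implying recombination. Sanger agreement supports the predominant sequence, although it cannot exclude low-level heteroplasmy.

I would run the plan as written. Where the substitutions reproduce, list them as private variants, meaning ones the assigned haplogroup does not account for, and release the genome.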